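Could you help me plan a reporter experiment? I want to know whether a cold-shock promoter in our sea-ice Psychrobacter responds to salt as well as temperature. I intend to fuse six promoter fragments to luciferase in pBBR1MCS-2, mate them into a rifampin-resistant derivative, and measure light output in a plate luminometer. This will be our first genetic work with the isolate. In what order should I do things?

If you built all six fusions and got bare plates, you could wrongly blame the inserts when the backbone was at fault. Despite its broad host range, pBBR1MCS-2 fails to establish in some Psychrobacter strains. The evidence is anecdotal and labs get different results, with the plain vector working in Antarctic strain D2. So test your isolate before you clone.

1. Get pPS-BR now if it is easy to obtain. It is pBBR1MCS-2 with a 1.8-kb replication region from the native Psychrobacter plasmid pP32BP2. It is a workable option, though not proven better than others. If you would have to build it, try the plain vector first.
2. Grow the recipient for one day in LB at 22 °C.
3. Set up a triparental mating for each empty vector, mixing donor, helper and recipient on LB agar. Include no-donor and no-recipient controls, and leave them for two days at 22 °C.
4. Select for three days at that temperature on LB with 20 µg/ml kanamycin and 50 µg/ml rifampin.
5. Accept a vector only if the controls stay clear and you can recover it from colonies confirmed as Psychrobacter.
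6. Grow a confirmed clone without kanamycin, plate it on plain LB, and replica plate onto kanamycin to see what fraction kept the plasmid.

Keep kanamycin in the reporter cultures, since plasmid loss would look like a weaker promoter. How well cells retain pPS-BR is unknown.

If neither vector works, confirm transfer into a permissive host, then examine selection and restriction before choosing another replicon. If only the shuttle works, put the fusions there. If plain pBBR1MCS-2 works, build all six as planned.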